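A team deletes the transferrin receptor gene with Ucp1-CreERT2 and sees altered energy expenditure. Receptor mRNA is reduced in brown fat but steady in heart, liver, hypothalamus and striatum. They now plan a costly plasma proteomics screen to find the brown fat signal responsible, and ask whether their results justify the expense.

1. What assumption could misdirect the screen?

It assumes the brain is spared. Despite those steady readings, this driver can recombine in occasional choroid plexus cells.

2. What should precede the spending?

Survey an identically induced tdTomato reporter cross, including intact ventricles, because longer PCR lists still miss unexpected sites. Test labeled sites for receptor deletion. If one could explain the phenotype, use another driver or local deletion.

3. What should the proposal say?

It should name choroid plexus as unexamined, noting that thin, qualitative reporter evidence proves neither gene loss nor an effect.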